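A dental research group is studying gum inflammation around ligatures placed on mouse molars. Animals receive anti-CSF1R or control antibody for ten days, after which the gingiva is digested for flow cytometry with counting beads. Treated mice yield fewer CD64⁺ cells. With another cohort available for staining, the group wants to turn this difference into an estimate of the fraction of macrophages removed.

A CD64⁺ count sums every subset expressing that marker. Its treated-to-control ratio is therefore Σwᵢrᵢ, where wᵢ is each subset's control share and rᵢ its own ratio. The sum can fall without macrophage loss. In acutely infected tongue, limited evidence indicates that four days of blockade removes CD64-high Langerin⁺ dendritic cells while Langerin⁻ macrophage-like cells persist. Neither that pattern nor another organ's can be assumed for gingiva. Recover the epithelial cells too, split by Langerin and CD11b, check lineage with Zbtb46, and separate Ly6C⁺CCR2⁺ recruits. Report 1 − rᵢ for each subset against ligated controls.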